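Anyone growing ammonia-oxidising archaea would assume that more ammonium means more cells. But unless pyruvate rises too, growth can stop early, probably because pyruvate gets used up clearing the peroxide they make. They go on producing nitrite, so the culture looks well supplied.

I also read about labelling new DNA in mouse gut bacteria. Diluted fecal fluid seems their natural medium, yet gives almost no signal, probably because it can't sustain replication. Mixing it equally with rich broth restores labelling. Both sets of microbes seem to have what they need, and both do better when given something more.

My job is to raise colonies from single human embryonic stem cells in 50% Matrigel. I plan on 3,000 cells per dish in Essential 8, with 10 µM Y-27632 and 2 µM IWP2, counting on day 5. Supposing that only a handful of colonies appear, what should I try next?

I'd be making a heavy demand on a minimal recipe whose adequacy for this task I haven't checked. In that position, a supporting ingredient can set the ceiling while the cells take the blame. Essential 8 supplies fuel, as the ammonium does, but it omits albumin and may be as insufficient here as the fecal fluid. A low count could make me abandon a usable line.

The reading tells me to enrich the medium, but not with what. Nor do I have a ratio to scale, as with pyruvate. The particular fact I need is that Y-27632 alone can be inadequate for sparse embedded cells, while adding albumin can give survival like that in 10% CloneR. The mechanism is untested, and not every lab sees the benefit.

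So I'd next dissolve 100 mg of serum albumin in 10 mL of Essential 8, filter it, and add both inhibitors as before. I'd compare that in triplicate with Y-27632 alone, albumin alone and CloneR, withdrawing albumin and CloneR at 24 hours. If survival stayed poor, I'd keep them for all five days.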